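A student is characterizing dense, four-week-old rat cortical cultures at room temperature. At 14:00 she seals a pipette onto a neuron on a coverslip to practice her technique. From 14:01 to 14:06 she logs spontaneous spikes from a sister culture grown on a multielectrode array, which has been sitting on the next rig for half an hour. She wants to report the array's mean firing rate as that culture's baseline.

**When can a recent seal distort firing measurements?**
It can when the measured neurons share a network with the sealed cell. The pipette's mechanical stimulus launches a calcium wave that temporarily raises excitability in responding neighbors, so recording should wait 5 to 10 minutes, preferably 10.

**Could that have happened here?**
No. The seal was made in another dish, and no pipette approached the neurons on the array.

**How should she obtain the baseline?**
She should use the whole recording as usual, dividing each unit's spike count by 300 seconds and averaging across units.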